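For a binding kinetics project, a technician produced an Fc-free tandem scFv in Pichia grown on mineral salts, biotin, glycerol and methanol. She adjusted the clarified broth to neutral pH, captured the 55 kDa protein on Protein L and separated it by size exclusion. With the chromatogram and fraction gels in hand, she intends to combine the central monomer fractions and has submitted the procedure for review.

The peaks in her chromatogram come from whatever was in the broth, stayed on the affinity resin and then separated by size. What could hide under the monomer therefore depends on the feed. With bovine plasma or serum, Protein L can bring along IgG, albumin complexed with product, and a kappa-chain species of around 50 kDa that elutes beside a tandem scFv. Those feeds can justify a Protein G flow-through step to subtract IgG, followed by specific checks for the other two.

Her yeast grew on salts, a vitamin and simple carbon sources. Nothing in that recipe supplies bovine protein, and yeast makes no immunoglobulin or serum albumin of its own. Protein G would have no IgG to remove, and bovine protein assays would add nothing.

The procedure can be approved as written. She should use her existing gels to confirm full-length product, exclude fractions containing dimer or clipped material, and combine the central monomer fractions. She can then determine concentration from absorbance at 280 nm and begin the kinetics measurements.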